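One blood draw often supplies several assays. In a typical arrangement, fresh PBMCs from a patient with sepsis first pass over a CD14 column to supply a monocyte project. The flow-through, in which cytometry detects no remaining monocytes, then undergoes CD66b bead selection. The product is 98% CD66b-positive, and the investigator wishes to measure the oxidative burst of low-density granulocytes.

A CD66b purity figure arises by counting every cell above a staining threshold, whether dim or bright. When septic PBMCs are selected directly, that count can include CD66b-low CD14⁺ monocytic cells as well as granulocytes. In this preparation, the monocytes were already removed, and their absence was confirmed before the CD66b beads were added. The figure can therefore be read as granulocyte purity. Load the cells with dihydrorhodamine 123, compare fluorescence in stimulated and unstimulated aliquots, and report the response as that of low-density granulocytes.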